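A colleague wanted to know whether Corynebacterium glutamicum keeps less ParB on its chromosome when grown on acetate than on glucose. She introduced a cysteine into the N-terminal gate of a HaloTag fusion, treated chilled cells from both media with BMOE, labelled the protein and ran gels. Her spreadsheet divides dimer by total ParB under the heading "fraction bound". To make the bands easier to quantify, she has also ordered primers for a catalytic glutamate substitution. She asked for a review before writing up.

The spreadsheet heading claims more than the gels measure. A gate cross-link counts protein that was closed during treatment, whereas her question concerns where the protein is.

In Bacillus subtilis these quantities differ greatly. ParB with normal CTP hydrolysis concentrates near parS yet yields almost no gate dimer, apparently because much of the localized protein has reopened. If her homolog behaves similarly, both media will give signals near background whatever the occupancy.

The catalytic substitution is unlikely to help. Hydrolysis-blocked B. subtilis ParB cross-links strongly, but closes largely without parS and has an altered distribution along the chromosome. She could obtain a handsome band that overstates loading. These findings come from one species, so she should neither assume that they transfer nor assume that her protein escapes them.

I recommend the following work.

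1. Grow cells with hydrolysis-proficient ParB in both media, alongside a strain lacking parS to define the baseline.
2. Make ChIP-qPCR the main assay. Use anti-ParB serum against the untagged protein if possible, because a tag can reduce enrichment.
3. Express recovery relative to input at each parS site, its flanks and a distant locus. Each culture needs its own input, since growth rate can change locus copy number.
4. For a statement about total association, perform ChIP-seq, ideally with a spike-in. Choose windows covering the full enriched regions in both media and integrate the background-subtracted signal. A lower peak might simply reflect wider spreading. Call the outcome relative occupancy.
5. Image fluorescent ParB and check whether the fraction in foci changes in the same direction.

Her existing column should be relabelled "cross-linked fraction". To pursue conformation, she should first compare cells with all and no strong parS sites, including a C-terminal cysteine reporter to show that the chemistry works. Only if those extremes separate are finer comparisons worth attempting.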